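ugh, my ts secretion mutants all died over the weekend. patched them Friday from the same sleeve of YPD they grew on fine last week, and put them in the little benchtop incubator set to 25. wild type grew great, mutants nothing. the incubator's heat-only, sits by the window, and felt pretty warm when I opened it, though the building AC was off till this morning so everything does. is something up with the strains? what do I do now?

Your strains are almost certainly fine, and the incubator most likely overheated. A heat-only unit can't go below room temperature, and by a window with the AC off it could easily have reached the mid 30s. Wild type is happy there, but many ts sec mutants fail at 30 to 34°C. Having every mutant fail together, on plates that worked last week, fits that very well.

Restreak today from the freezer stocks, or from last week's plates if you still have them, with wild type alongside. Put them somewhere that really stays at 22 to 25°C. A refrigerated incubator is best, but a shaded drawer is fine while the AC is running. Expect patches in two days and good colonies in three or four.

Move the weekend plates to room temperature too, as some cells may recover. I'd only use those if you have no other copy, because days of heat select for revertants and suppressors. In that case, pick several single colonies, retest them and freeze the good ones straight away.

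To check the incubator, leave a min/max thermometer or logger inside through a sunny afternoon and overnight. It may read fine now that the AC is back, so that won't clear it for the weekend. If it runs well above 25 in a cool room and out of the sun, the thermostat is off as well.

When the strains are back, patch each at 25 and 37°C to confirm that they grow at the first and fail at the second. If the freezer stocks grow at a verified 25 but last week's plates give nothing, those source plates had simply got too old, so work from the fresh streaks.

For future weekends, use an incubator that can cool, or at least move this one away from the window and check the AC schedule before you leave.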